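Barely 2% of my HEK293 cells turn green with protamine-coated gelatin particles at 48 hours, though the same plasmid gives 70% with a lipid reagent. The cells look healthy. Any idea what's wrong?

My best bet is that the particles are getting trapped in endosomes, since neither gelatin nor protamine is good at escaping them. Next come poor DNA loading or aggregation in medium, then DNA held too tightly to release. Your lipid result clears the plasmid and cells.

Run one plate with and without 50 to 100 µM chloroquine during a four-hour exposure, each in serum-free and complete medium, then replace the medium. Use 0.5 to 1 µg of DNA per well of a 24-well plate. A large jump with chloroquine points to escape, which you can improve by replacing the protamine with PEI. Improvement without serum suggests protein interference, so keep that exposure serum-free.

Meanwhile, run the particles on an agarose gel with and without heparin. Free DNA without heparin means poor loading, so try protamine to DNA mass ratios of 1:1 to 3:1, aiming for about +20 mV. No release with heparin suggests trapping, so reduce crosslinking and load the DNA afterwards. Also check size after 30 minutes in medium, and prepare them fresh and more dilute if they approach a micron.

Read again at 72 to 96 hours, as gelatin can release slowly. If nothing helps, linear PEI alone at 3:1 by mass is a dependable fallback.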